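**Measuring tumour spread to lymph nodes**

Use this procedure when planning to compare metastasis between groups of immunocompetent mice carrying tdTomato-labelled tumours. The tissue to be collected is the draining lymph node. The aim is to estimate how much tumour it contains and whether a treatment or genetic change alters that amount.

1. Harvest at matched primary tumour sizes and record elapsed time, because size otherwise confounds spread.
2. Fix and cryosection at least three levels, because small deposits are easily missed.
3. Stain for CD21/35, IgD and DAPI to show follicular dendritic cells (FDCs), follicles and nuclei.
4. **Exclude reporter on FDC networks.** With EO771 tumours in female C57BL/6 mice, these accumulate tdTomato irrespective of metastatic ability, inflating totals and masking differences. Selecting CD45-negative cells is unreliable because FDCs also qualify.
5. Omit signal within macrophages, which also contain reporter. Add a marker if they are hard to recognise.
6. In other models or at new time points, image several nodes per group alongside identically treated nodes draining unlabelled tumours. Verify that networks are visible and that labelled tumour stays fluorescent after the same processing. Skip step 4 only if the networks match the control.
7. Count intact, nucleated, reporter-filled, CD21/35-negative cells in the subcapsular sinus and deeper. This count awaits comparison with flow and total fluorescence, but it leaves out transferred reporter, so report it as your measure of burden.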